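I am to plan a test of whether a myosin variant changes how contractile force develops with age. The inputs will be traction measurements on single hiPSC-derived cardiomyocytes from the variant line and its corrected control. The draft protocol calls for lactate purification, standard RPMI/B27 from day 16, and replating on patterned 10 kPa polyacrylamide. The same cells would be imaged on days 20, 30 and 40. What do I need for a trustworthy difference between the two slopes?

Each slope comes from a cell that stays attached and keeps deforming its gel for three weeks, so it reflects feeding as well as genotype. Standard RPMI puts these cells back on glucose. That can make them bigger and stronger on day 20, only for them to fade and drop out earlier than cells left in lactate. I could mistake that decline for disease, and a quick trial run would not warn me.

Labs differ on this, so I need to check both of our lines first. I'll divide a batch of each between standard medium and glucose-free RPMI with glutamine, B27 and 4 mM sodium DL-lactate. I'll follow about 100 cells per condition to day 40, pacing at 1 Hz for recordings. My records will include counts, geometric mean force and force relative to day 20, with detached and non-beating cells tallied separately and a final live/dead stain.

Even lactate cultures can lose two thirds of their measurable cells, so I'll provisionally budget triple the number I need. If lactate preserves force and retention better in both lines, and does so again in another batch, I'll use it for the genotype comparison.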